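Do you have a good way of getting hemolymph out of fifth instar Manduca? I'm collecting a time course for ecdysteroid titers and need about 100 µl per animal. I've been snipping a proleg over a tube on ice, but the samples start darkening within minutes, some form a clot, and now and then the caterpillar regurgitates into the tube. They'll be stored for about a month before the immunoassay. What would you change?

I'd put the hemolymph straight into cold methanol. It stops both the phenoloxidase that causes darkening and the clotting, and it is your first extraction step anyway.

Bury each larva in ice for 15 to 20 minutes, which greatly reduces regurgitation, then rinse and blot it dry. Hold it with the head pointing away and wrapped in tissue, snip the dorsal horn or a proleg tip, and let it drip onto chilled Parafilm without squeezing. Immediately pipette 100 µl into 900 µl of ice-cold methanol and vortex. Discard anything contaminated with gut contents, remembering that clean hemolymph is itself blue-green.

Store the samples in screw-cap tubes with O-rings at -20 or -80 °C, where a month is no problem. Before the assay, spin at about 12,000 g for 10 minutes, dry a measured portion of supernatant completely, and redissolve it in assay buffer. Try two or three dilutions, since the prepupal peak is far above feeding-stage titers.

If you also need native plasma, collect a separate portion onto a few crystals of phenylthiourea, spin out the hemocytes promptly in the cold, and freeze it at -80 °C. Phenylthiourea prevents darkening but won't reliably prevent clots.

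Bleed each animal only once and at consistent times relative to lights-on, because wounding can delay development and hormone release is gated by the photoperiod.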